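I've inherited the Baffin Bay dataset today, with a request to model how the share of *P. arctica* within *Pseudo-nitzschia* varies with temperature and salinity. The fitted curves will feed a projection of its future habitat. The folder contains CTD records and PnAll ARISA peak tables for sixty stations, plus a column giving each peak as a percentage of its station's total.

Before fitting anything, I need to know what went into that total. PnAll amplifies *Fragilariopsis oceanica* too, at 190 bp. Wherever it makes up a fraction f of the signal, the *P. arctica* share is multiplied by 1 − f. Since *F. oceanica* favors cold, salty water, the existing column could hand me a convincing preference for warmth that isn't real.

I'll rebuild the response from raw heights, first checking sizes against sequenced products at 1 bp resolution. My numerator is the 178 bp peak. My denominator is the sum of the confirmed targets at 142, 147, 150, 151, 168, 178 and 180 bp, whose identities I should verify for this region. Stations without targets get a missing value.

The 190 bp signal gets its own column as a fraction of the total. So do the unknowns, which I can't even assign to genus. I'll refit with those unknowns in the denominator and sequence any that change the conclusion. This denominator hasn't been validated against cell counts, so I'll describe the projection in terms of ITS1 share.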